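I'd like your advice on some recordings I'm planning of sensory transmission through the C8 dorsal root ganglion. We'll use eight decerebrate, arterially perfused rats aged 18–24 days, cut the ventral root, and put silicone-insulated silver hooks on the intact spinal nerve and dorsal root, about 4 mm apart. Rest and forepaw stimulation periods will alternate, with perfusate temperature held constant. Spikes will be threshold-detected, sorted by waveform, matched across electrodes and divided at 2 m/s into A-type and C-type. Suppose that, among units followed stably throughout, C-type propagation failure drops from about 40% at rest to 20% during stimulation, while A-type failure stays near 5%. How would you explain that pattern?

The likeliest explanation is that stimulation relaxes filtering of C-fibre spikes in the ganglion, probably at the T-junction. Thin, unmyelinated axons have little safety margin there, so modest changes in membrane potential or conductance can raise transmission from 60% to 80%. Myelinated A-fibres have a larger margin and already transmit about 95%. Activity-dependent depolarization or reduced local inhibition could be responsible, although these recordings would not distinguish them.

Surface hooks might favour whichever fibres lie nearest, but that affects how many units of each type you sample. You are comparing the same stable units across alternating periods, and their fixed positions cannot explain failure halving during stimulation.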